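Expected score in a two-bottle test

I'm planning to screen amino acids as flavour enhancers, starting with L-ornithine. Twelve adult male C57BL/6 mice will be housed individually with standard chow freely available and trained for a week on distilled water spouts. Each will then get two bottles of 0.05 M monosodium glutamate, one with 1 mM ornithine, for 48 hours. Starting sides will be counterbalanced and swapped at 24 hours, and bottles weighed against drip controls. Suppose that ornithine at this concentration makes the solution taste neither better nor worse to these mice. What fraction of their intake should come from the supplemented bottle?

If the bottles are equally attractive, each should supply half the intake. Suppose instead that the mice took 65% from the ornithine bottle, with clean drip controls and a preference that followed the side swap. Leakage and position habits would be excluded, but neither control sees what happens after swallowing. Over 48 hours, a beneficial or unpleasant consequence could condition a choice that would be mistaken for taste.

The dose makes this unlikely. A mouse drinking roughly 5 ml a day from the supplemented bottle receives 5 µmol of ornithine, or about 0.7 mg. Its chow supplies roughly 30 to 50 mg of arginine a day, a substantial part of which is converted to ornithine. The supplement is therefore a small addition in a well-fed animal, with negligible energy value and no deficiency to correct. Both bottles also deliver fifty times as much glutamate as the added ornithine, so their nutritional consequences should be nearly identical.

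To shift the score, that small difference would have to be sensed internally and then credited to the correct bottle. This is difficult when mice alternate between similar solutions, and any association with position would be disrupted by the swap.

The expected fraction is about 0.5, or 50% of total intake over the 48 hours. Individual mice will scatter around that value, but post-ingestive effects of 1 mM ornithine are unlikely to move the group mean appreciably.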